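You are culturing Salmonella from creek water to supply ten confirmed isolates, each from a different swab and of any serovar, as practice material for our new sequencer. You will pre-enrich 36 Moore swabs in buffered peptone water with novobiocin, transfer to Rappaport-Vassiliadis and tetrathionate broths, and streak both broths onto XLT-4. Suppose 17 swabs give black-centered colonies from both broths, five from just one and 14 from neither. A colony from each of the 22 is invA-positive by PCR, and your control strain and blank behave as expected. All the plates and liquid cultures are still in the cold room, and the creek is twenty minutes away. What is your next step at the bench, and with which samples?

I have 22 swabs with an invA-positive colony and need only ten isolates, so the question is whether anything makes those candidates unfit for sequencing.

Black centers alone could mislead me, since some Citrobacter can look similar on XLT-4. However, invA is a good marker for Salmonella, and it agrees with the colony appearance. The clean blank argues against general contamination, as do the 14 swabs that yielded no suspect colonies. Carryover from my control strain therefore seems unlikely.

The swabs positive in both broths may have carried more Salmonella, fewer competitors or different serovars than those positive in one. The negatives might even hide strains that make no hydrogen sulfide. Those differences would matter for estimating prevalence or comparing broths, but any serovar will do here. For the same reason, recovering one strain from several swabs is acceptable. I gain nothing I need by reworking the negatives or returning to the creek.

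What does matter is that the material I tested is not necessarily a pure culture. Selective agar can suppress neighboring organisms without killing them, and a mixed colony would still be invA-positive. Those passengers could grow once I move to rich broth for DNA extraction, giving mixed reads that might be blamed on the new sequencer.

So my next step is to take the existing XLT-4 plates from twelve of the 17 swabs positive in both broths, choosing those whose tested colony is best separated, and streak that colony for singles on tryptic soy agar. That gives me ten plus two spares, each labeled by swab. Those swabs are simply convenient, because each has a second positive plate behind it.

After overnight incubation at 37 degrees, I will grow one isolated colony from each uniform plate for freezing and extraction. My one check will be to repeat invA on those final cultures, and my one precaution will be to keep the cold room material until ten have passed. I am very confident that this will supply the ten isolates without more sampling.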